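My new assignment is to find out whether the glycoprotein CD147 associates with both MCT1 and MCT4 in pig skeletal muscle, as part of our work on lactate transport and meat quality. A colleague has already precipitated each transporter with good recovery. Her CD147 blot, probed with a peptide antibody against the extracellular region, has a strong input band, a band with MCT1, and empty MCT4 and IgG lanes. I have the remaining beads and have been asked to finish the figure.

I can't interpret that empty MCT4 lane yet. CD147 comes in differently glycosylated forms, and the input band only tells me that her antibody recognizes some of them. MCT4 could hold a pool it misses.

I'll get two pig-reactive antibodies against well-separated epitopes away from likely glycosylation sites, perhaps including the cytoplasmic tail, although an end isn't automatically best. Every reduced eluate goes onto replicate blots, one per antibody including hers, with input and IgG alongside. If both new probes reproducibly exceed IgG, the transporter counts as associated. A negative call needs all probes blank with the bait well captured.

I'll also divide her antibody's unsaturated signal by my main probe's signal for each transporter. If the ratios differ, I'll reload to equal main-probe signals to see whether sensitivity alone explains it.

The evidence for this problem is slim and concerns α2δ1, so I must test it here. I'll compare PNGase F and mock digests, remembering that only a recovered signal would implicate masking by sugars. The extra antibodies decide the figure.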